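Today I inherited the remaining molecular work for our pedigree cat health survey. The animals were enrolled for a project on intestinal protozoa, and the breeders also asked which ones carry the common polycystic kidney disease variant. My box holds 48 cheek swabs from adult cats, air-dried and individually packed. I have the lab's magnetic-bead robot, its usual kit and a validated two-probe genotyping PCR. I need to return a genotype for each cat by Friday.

Cats, magnetic beads and PCR make me think about sample preparation first. When feces go straight into this kind of extraction, inhibitors can end up in almost every eluate, and washing the stool with chloroform:methanol before lysis is worth a pilot. But my box contains cheek swabs. They carry none of the fecal material that the wash is meant to clean up, so I'll use the normal buccal protocol.

1. I'll match each swab to its cat's microchip number and draw up the plate map. A mix-up between related animals could produce a believable but wrong result. Where there is a spare swab, I'll keep it in reserve.

2. I'll put each tip into lysis buffer with proteinase K, using the volumes, temperature and time in the kit's swab instructions. An unused swab will go through as the extraction blank.

3. I'll remove the tips, transfer the lysates, and run the standard binding, washing and elution program. I'll use the recommended elution volume, since swab yields vary and I don't want needlessly dilute DNA.

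4. I'll measure the DNA concentrations and bring the samples within the assay's validated input range. Similar inputs should give tighter genotype clusters.

5. I'll set up the PCR with a known normal cat, a known heterozygous cat, the extraction blank and a no-template control, then use the established cycling conditions.

6. I'll accept the plate only if both reference samples are called correctly and both negative controls stay negative. Any weak sample or point between clusters gets repeated, with a fresh swab if necessary. I won't record a failed reaction as a normal genotype.

7. I'll check the final calls against the sample sheet and report whether each cat carries the tested variant, noting that the assay does not cover other causes of kidney disease.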